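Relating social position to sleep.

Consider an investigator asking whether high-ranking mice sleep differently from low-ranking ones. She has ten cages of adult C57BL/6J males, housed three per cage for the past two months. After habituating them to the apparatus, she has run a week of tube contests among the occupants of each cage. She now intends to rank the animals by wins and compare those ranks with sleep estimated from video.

The meaning of a tube ranking depends on the contestants' social history. When unfamiliar males live alone and meet only in the apparatus, their order often keeps shifting across a week, probably because such short meetings do little to establish dominance. Those animals should first encounter one another as residents and intruders in their home cages.

Here, each trio has lived together for two months. Daily life has supplied the interaction from which hierarchies arise, and staged encounters are unnecessary. The investigator should proceed as planned.

Within each round robin, she orders the three mice by their wins. She then applies the ordinary quality checks, confirming that winners repeat more often than the one half expected from coin flips and that ranks remain unchanged for at least four round robins. Laboratories have had mixed results on how readily ranks settle, which makes this worth verifying in every cage. Stable ranks can then enter the sleep analysis, with cage included as a grouping factor because each rank is relative to particular companions.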